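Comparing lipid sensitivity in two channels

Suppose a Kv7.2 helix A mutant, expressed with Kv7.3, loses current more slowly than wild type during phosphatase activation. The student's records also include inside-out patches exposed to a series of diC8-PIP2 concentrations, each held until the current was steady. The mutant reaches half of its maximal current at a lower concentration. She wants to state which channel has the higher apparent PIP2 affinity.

The straightforward reading holds. A ranking can come out backward when it rests on depletion alone, because slow exchange may make a channel with a high PIP2 requirement look resistant. Here, currents settled at known lipid concentrations, so exchange speed does not determine the answer.

Fit each patch with I/Imax = C^n / (EC50^n + C^n), where C is the diC8-PIP2 concentration and n is the Hill coefficient. Compare log EC50 between the groups. A reliably lower value establishes higher apparent affinity for the mutant, consistent with its slower decay.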